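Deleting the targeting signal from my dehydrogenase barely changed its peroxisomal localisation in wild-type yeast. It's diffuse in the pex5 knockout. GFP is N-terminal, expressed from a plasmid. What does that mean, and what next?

Your protein still needs Pex5 but has another way in. My best bet is piggybacking, in which it oligomerises with the endogenous dehydrogenase, whose signal is intact. Express the truncated fusion in a strain lacking that gene, with the full-length fusion as a control. If only the truncation turns diffuse, that is your answer.

If it stays peroxisomal, it may ride on a paralogue or another partner, or bind Pex5 through an internal region, as yeast acyl-CoA oxidase does. Test a Pex5 mutant defective in recognising C-terminal signals. Continued import favours direct, noncanonical binding, whereas loss favours a partner, which GFP pulldown and mass spectrometry could identify.

Check too that your new C-terminus doesn't accidentally resemble a targeting signal, and use native-level expression so that excess protein doesn't obscure partial effects.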